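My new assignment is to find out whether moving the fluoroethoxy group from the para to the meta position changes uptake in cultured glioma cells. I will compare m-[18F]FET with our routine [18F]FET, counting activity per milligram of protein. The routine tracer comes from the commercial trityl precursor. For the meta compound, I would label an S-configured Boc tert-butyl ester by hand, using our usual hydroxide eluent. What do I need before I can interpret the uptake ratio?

I should get the meta precursor as an N-trityl tert-butyl ester and establish both tracers' enantiomeric excess (ee) before dosing any cells. Heated labeling of the Boc ester with hydroxide costs about 20 points of ee, probably through removal of the alpha proton by base. Roughly a tenth of my meta tracer would then be R, while routine FET is essentially all S. Since transporters can distinguish enantiomers, I could mistake an effect of stereochemistry for one of ring position.

Trityl is my best bet, but FET's purity may also owe something to its substitution, precursor source or procedure. My measurements will therefore go as follows.

1. I will verify that racemic standards resolve by chiral HPLC.
2. I will determine ee = 100 × (S − R)/(S + R) for the meta precursor, and have its synthesis corrected if the value is low.
3. I will measure the labeled products too. For esters that coelute, I will hydrolyze in 6 M HCl at 120 °C for 10 minutes beside a standard of known ee, neutralize, and inject on a teicoplanin column.

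Until the new precursor arrives, I can make pilot batches from the Boc ester with tosylate, which roughly halves the loss.

1. I will rinse a 46 mg carbonate QMA cartridge with just 2 mL of water, trap the fluoride, and wash with 0.5 mL of anhydrous methanol.
2. I will elute with 4 mg of tetrabutylammonium tosylate in 0.5 mL of methanol, then dry at 60 °C for 5 minutes under reduced pressure and argon.
3. I will add 5 mg of precursor in 0.5 mL of anhydrous acetonitrile and heat at 85 °C for 5 minutes before deprotecting.

Routine FET production stays on hydroxide. I will attribute an uptake difference to ring position only once both tracers have similarly high ee.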